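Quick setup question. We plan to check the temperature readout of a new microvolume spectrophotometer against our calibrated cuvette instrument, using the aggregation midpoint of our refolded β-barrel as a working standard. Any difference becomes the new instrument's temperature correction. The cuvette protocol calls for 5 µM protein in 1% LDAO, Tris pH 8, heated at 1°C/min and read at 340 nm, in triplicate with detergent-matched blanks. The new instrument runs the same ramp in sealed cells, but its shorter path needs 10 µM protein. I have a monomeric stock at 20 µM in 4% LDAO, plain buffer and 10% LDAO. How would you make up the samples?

A fourfold dilution of your stock in plain buffer gives exactly the cuvette recipe, 5 µM protein in 1% LDAO. A twofold dilution gives 10 µM in 2% LDAO, and nothing on your bench can bring that down to 1% while keeping the protein at 10 µM. Following each instrument's requirements separately would therefore change both concentrations.

It is tempting to accept that, because the detergent-to-protein ratio stays the same and both samples are far above the critical micelle concentration. That may keep the barrel's local environment similar, but aggregation during a ramp is a kinetic process, and its midpoint can depend on absolute protein and micelle concentrations. Their effects might cancel, but you cannot assume so, and any remainder would be written into the new instrument as a temperature error. Topping the 5 µM sample up to 2% with your 10% LDAO would match the detergent while leaving the protein different and doubling the detergent available per barrel.

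Fortunately, you don't need the midpoint from the usual recipe. The cuvette instrument's temperature calibration holds whatever is in the cell, so it can assign a midpoint to the stronger sample. With one solution in both instruments, the fall in Tris pH on heating is shared too. The ramps already match, and sealed cells deal with evaporation from the small volume.

The optical path still differs. At 10 µM, turbidity in the long cuvette risks running beyond the linear range, which would flatten the top of the curve and shift the apparent midpoint. Look at that on the first run. If the plateau is within the linear range, carry on, and if it is not, use a shorter-path cuvette with the same solution.

I would mix equal volumes of stock and plain buffer to make one batch of 10 µM protein in 2% LDAO, enough for triplicates on both instruments. Make the blanks from one part 10% LDAO and four parts buffer, and take the correction from those two newly measured midpoints.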